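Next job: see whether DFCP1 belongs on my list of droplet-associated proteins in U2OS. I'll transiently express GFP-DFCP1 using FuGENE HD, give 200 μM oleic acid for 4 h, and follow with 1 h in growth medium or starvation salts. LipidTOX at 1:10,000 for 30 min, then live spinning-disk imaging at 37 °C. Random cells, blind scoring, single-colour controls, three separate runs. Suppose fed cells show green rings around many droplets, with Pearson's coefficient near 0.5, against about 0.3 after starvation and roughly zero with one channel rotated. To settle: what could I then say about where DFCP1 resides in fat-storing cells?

My first question is whether GFP or excess expression could put DFCP1 somewhere it would not normally go. GFP has no particular affinity for droplets, and surplus protein would more readily give a diffuse haze, general ER signal or aggregates. To overturn the reading, the artefact would have to create rings on many droplets in randomly chosen cells, then weaken after just an hour of starvation with the same construct. Overexpression could well exaggerate the droplet share, but inventing that whole nutrient-sensitive pattern seems unlikely. I can check that the dimmest cells in my existing images also have rings.

Next I wonder whether the overlap could be optical or accidental. LipidTOX fills the neutral lipid core, so bleed-through would give filled discs, and my single-colour controls cover that, given a red or deep red version of the dye. Rotation is a lenient baseline because it also disrupts the shared cell outline, but chance would not draw rings centred on droplets. A coefficient of 0.5 is sensible for a shell around a core, though it does not mean that half the protein is there.

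Finally, what exactly is a ring? ER can lie within tens of nanometres of a droplet, while my resolution is roughly 250 nm at best. I therefore cannot separate the droplet monolayer from closely apposed ER. That would matter for a claim of direct binding, but either location counts as droplet-associated.

I would put DFCP1 on the list. I could say that GFP-DFCP1 concentrates at the periphery of many lipid droplets in fed, oleate-loaded U2OS cells, and that this association is reduced after an hour of starvation. I would note that the evidence comes from expressed, tagged protein, and leave open whether it sits on the droplet surface or at ER contacts, and whether adipocytes behave the same way.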